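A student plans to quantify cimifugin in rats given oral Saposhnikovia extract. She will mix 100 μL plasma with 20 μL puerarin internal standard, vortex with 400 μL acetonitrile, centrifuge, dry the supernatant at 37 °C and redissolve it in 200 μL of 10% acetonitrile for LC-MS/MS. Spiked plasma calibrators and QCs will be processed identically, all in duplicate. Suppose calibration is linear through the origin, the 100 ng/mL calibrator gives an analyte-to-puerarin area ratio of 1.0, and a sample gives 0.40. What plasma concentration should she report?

With a linear calibration through the origin, concentration is proportional to the area ratio, provided that cimifugin and puerarin behave in the sample as they do in the calibrators.

One possible loss is cimifugin carried down with the protein pellet. Puerarin is a different molecule and need not be lost to the same extent, so the internal standard alone does not guarantee correction. However, the calibrators are also plasma and undergo the same precipitation. If cimifugin recovery were 80% in both, that loss would already be built into the slope and would cancel.

The cancellation would fail only if cimifugin that had circulated in a rat were harder to extract than cimifugin spiked into plasma. For a true 50 ng/mL to read as 40, recovery would have to be a fifth lower in the sample alone. Cimifugin is a small, moderately polar molecule whose protein binding should be reversible and quick to equilibrate. Four volumes of acetonitrile denature the proteins and readily dissolve it at these concentrations, so such a difference is unlikely.

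The dosed sample may also contain prim-O-glucosylcimifugin and conjugated metabolites, which could add signal by releasing cimifugin. Precipitation followed by drying at 37 °C is too mild for appreciable hydrolysis, and any fragments formed in the ion source should appear at the conjugates' earlier retention times. Neither route is likely to alter the cimifugin peak materially.

Finally, taking 100 μL of plasma to a final 200 μL applies equally to samples and calibrators, as does the addition of internal standard, so no dilution or recovery factor is needed. The calculation is 100 ng/mL × 0.40/1.0, and she should report 40 ng/mL cimifugin in plasma.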